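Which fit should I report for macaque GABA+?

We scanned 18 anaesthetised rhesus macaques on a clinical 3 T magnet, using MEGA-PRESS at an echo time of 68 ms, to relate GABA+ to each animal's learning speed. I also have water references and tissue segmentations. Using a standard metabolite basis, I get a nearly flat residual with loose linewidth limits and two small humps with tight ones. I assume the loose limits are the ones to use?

Picking the flat residual could give you inflated values that misorder your animals. Roughly half the human 3.0 ppm peak is macromolecular, and when the basis omits that signal, GABA can widen to take in both it and whatever lies at 3.2 ppm.

Plot fitted GABA by itself against your mean spectrum. If only the tight version avoids 3.2 ppm, report that one, humps and all. Water-referenced values without tissue correction should also climb with grey matter fraction, but 18 animals will rarely separate two correlations. I'm extrapolating from humans, so confirm the broadening in your plots.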